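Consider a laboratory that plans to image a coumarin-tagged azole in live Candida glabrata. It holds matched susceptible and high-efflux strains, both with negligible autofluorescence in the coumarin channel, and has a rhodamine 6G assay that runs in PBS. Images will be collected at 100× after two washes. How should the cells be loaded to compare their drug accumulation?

Natural fluorescence is the usual worry with a blue dye, but these strains have too little to matter. More important is that the only established procedure belongs to another probe. Different compounds may accumulate in different physiological states, and cells held in the wrong state can look as though they are pumping the compound out.

Buffer loading might therefore darken both strains and conceal a real difference. In C. albicans, rhodamine conditions fail for this kind of azole even with glucose, whereas rich medium distinguishes the strains, probably by permitting growth. For C. glabrata, that is a suspicion to check.

Test both strains in PBS, PBS with 2% glucose, and YPAD, starting with 1 µM probe for two hours. For YPAD, first grow a 1:50 dilution of overnight culture for two hours at 30 °C. Adopt a medium only if it labels the susceptible strain and separates the pair. Then run a time course, ideally against a weaker enantiomer, and measure before the curves split, since the active drug can promote its own uptake, probably by permeabilizing membranes.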